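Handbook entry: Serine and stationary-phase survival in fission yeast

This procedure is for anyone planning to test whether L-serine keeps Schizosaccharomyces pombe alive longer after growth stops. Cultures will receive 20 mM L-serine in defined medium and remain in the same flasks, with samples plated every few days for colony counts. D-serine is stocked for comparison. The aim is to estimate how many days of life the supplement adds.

Measure the gain against unsupplemented cultures. In the budding yeast strain BY4741, aged in synthetic complete medium with 2% glucose, D-serine has no effect on lifespan at 5 mM but extends it at 10–30 mM, for unknown reasons. If it does the same in fission yeast, using it as the only baseline will understate the benefit of L-serine, so this procedure includes a check.

1. Prepare four conditions: no supplement, 20 mM L-serine, 20 mM D-serine and 20 mM sorbitol. The unsupplemented flasks matter most, because they let you see a benefit that both isomers give. Sorbitol tests the effect of added solute.

2. Include each isomer at 5 mM. This dose gives an effect specific to L-serine in BY4741, which makes it a sensible starting point here. For a full dose response, add matched pairs at 10 and 30 mM.

3. Add supplements at inoculation and age all conditions in triplicate in one batch, so that batch differences cannot pass for treatment effects.

4. Calculate mean lifespans with confidence intervals, so that you can judge each difference against its uncertainty.

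5. Examine the control. D-serine is usable as a negative control at a dose where it matches the unsupplemented flasks. If it differs and equimolar sorbitol has the same effect, suspect osmolarity. If sorbitol does not, suspect activity of D-serine itself.

6. Report three differences at each dose, because they answer separate questions. L minus untreated is the total benefit, D minus untreated is the control's own effect, and L minus D is the stereospecific advantage.

When you state how many days L-serine adds, quote L minus untreated.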